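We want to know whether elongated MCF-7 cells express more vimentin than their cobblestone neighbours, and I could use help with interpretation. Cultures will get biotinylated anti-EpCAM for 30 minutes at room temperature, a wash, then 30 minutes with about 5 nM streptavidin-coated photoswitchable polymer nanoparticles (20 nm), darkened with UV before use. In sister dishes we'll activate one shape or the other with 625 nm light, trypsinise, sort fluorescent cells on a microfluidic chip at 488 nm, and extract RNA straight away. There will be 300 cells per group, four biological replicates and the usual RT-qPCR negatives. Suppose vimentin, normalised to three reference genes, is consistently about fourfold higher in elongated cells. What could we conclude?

A false fourfold difference with clean RT-qPCR negatives would have to arise upstream, since those controls reveal contamination but say nothing about RNA damage or which cells were collected.

One candidate is RNA loss during labelling, illumination or sorting. The UV is applied to the particles before they meet the cells, 625 nm light is mild and is not absorbed by RNA, and exposure at 488 nm is brief. Both groups undergo the same handling, and general losses are absorbed by the three reference genes. An artefact would require vimentin to shift by about two PCR cycles relative to those genes, consistently and in only one group. That is implausible for a fairly stable transcript over a few hours in intact cells.

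A second candidate is selection by the label. Strongly mesenchymal cells may carry little EpCAM, and trypsin may remove some surface label, so the dimmest elongated cells could be missed. MCF-7 cells generally express abundant EpCAM, however, and the particles are bright. Losing the most mesenchymal cells would also tend to shrink the difference.

The last is collection of unintended cells, through activation of neighbours or background switching by stray light. This would mix the two populations and pull their ratio towards one. It offers no credible route to a repeated fourfold excess in whichever dish had its elongated cells illuminated.

The supported conclusion is that elongated, EpCAM-labelled cells in these cultures contain about four times as much vimentin mRNA, relative to the reference genes, as cobblestone cells, with imperfect selection more likely to understate the difference than inflate it. This is a population average consistent with a more mesenchymal state, although it does not by itself establish higher protein levels or a full epithelial–mesenchymal transition.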